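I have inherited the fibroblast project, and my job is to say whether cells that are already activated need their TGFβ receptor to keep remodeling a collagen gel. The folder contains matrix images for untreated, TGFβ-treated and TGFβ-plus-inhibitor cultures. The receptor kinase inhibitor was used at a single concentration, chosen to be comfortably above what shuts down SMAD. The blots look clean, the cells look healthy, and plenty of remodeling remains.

What catches my eye is that the dose was chosen on SMAD alone. Nobody checked it against remodeling. LY2109761, for instance, can inhibit remodeling around 2 µM and induce it around 20 µM through MEK–ERK, with equally clean SMAD results and healthy cells. I could be looking at something the compound caused.

So I need to go down in concentration first. I will set up threefold dilutions from the present dose to below 1 µM, with matched solvent, both with and without TGFβ. I will plot the raw remodeling values, since a sigmoid fit would conceal a dip followed by a rise. If inhibitor alone exceeds vehicle, it is acting as a stimulus.

I also want phospho-ERK relative to total ERK. My working dose will be the lowest that shuts off SMAD and reduces remodeling without elevating ERK or killing cells.

Could I just add a MEK inhibitor? That would not settle it, because it also blocks TGFβ-driven remodeling. Nor can I borrow a safe dose, as the turning point is poorly mapped. I will hold off on claiming receptor independence until I have the titration.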